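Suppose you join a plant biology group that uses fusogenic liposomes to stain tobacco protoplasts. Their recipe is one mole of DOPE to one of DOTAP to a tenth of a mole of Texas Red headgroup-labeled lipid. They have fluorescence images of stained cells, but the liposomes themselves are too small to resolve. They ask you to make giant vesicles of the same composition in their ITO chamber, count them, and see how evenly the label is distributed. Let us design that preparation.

Your most important decision is the temperature, and you should choose about 3 °C. That may surprise you, because these lipids are already fluid in a warm room. But think of opening a book whose pages have been glued together in spots. Flexible pages do not help. Unlabeled DOPE/DOTAP forms separate layers over a wide temperature range. Add around five mole percent of an aromatic label, and connections can appear from room temperature upward. Cooling keeps the pages free. Leave it out and you should expect practically no usable giant vesicles, even if you turn up the voltage and frequency.

Here is the procedure. First, expose the ITO slides to nitrogen plasma. Spread about 15 microliters of lipid in chloroform, at roughly one milligram per milliliter, and give it 15 minutes under vacuum. Second, build the chamber with a one-millimeter gap and introduce 150 millimolar sucrose. Third, run the alternating field for three hours while holding the chamber between 2 and 4 °C. You will need more amplitude than DOPC takes, so work upward in separate chilled runs, recording size alongside number.

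Fourth, cover your observation glass with avidin at one milligram per milliliter for ten minutes, then rinse. That limits sticking. Finally, transfer the sample into osmotically balanced glucose, wait 30 minutes at 20 °C, and count what has sunk. The microscope can stay at room temperature. If nothing sinks, question your swelling temperature first.

When you examine the label, you may see fluid regions of about double brightness, and the outline may not quiver. Keep those vesicles in your data.

Our glued book is a likely explanation rather than a demonstrated one, and labels differ in their effects. Test yours by swelling one film cold and another at room temperature, with the same prior handling and the same field. And do not carry this temperature over to high-melting lipids, which still need warmth.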